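One night in nonselective medium can restore a full-length protein to yeast living on two overlapping halves of its gene. Recombination probably rebuilds the gene, and the repaired cells outgrow their sickly neighbours.

Similarly, a deletion can appear to cure heat-sensitive yeast that has actually regained its unstable protein, possibly through a compensating mutation. Separate isolates can mislead together. In each case, growth seems to favour cells that have escaped their handicap.

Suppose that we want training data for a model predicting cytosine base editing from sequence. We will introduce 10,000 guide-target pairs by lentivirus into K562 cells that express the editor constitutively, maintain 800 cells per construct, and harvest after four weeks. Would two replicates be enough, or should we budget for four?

Four weeks of growth with a possible handicap gives any escapers time to multiply. Here they would be cells with little editor activity, although editor toxicity remains unproven. Measured editing can decline and replicates separate from about day 21, even at high coverage. Extra cultures, like extra yeast isolates, face the same pressure, so the model could still learn efficiencies that are too low.

Spend the budget first on sampling two independent infections over time. Collect days 10, 14 and 17, bracketed by days 3, 6, 21 and 27. Confirm the stable period, dropping later days once editing or agreement falls. Within each replicate, divide summed edited reads by summed total reads across that period, and recheck agreement before merging replicates.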